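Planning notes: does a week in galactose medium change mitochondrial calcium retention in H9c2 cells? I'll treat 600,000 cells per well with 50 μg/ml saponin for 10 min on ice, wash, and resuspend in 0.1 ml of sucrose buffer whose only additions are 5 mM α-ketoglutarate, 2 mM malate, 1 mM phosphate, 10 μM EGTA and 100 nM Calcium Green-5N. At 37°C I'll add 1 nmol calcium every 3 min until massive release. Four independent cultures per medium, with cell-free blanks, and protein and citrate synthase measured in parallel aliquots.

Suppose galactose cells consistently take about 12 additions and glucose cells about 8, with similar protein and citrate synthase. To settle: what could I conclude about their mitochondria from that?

Let's go through what each ingredient does to these cells. Saponin opens the cholesterol-rich plasma membrane and, at this dose on ice, should largely spare mitochondria. It also leaves the sarcoplasmic reticulum in place, so we should ask whether that could take up the extra calcium. It would need to hold about 4 nmol more in galactose cells. But its pump requires Mg-ATP, the wash removes cytosolic nucleotides, and we add no ATP, ADP or magnesium. With almost nothing for the mitochondria to phosphorylate and export, reticular uptake should be far too small.

Sucrose provides osmotic support, while α-ketoglutarate and malate sustain the potential that drives uptake. Phosphate helps store matrix calcium and also influences pore opening, but both groups receive the same amount. The dye amounts to only 0.01 nmol, so its buffering is negligible.

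EGTA does take a visible share: 10 μM in 0.1 ml is 1 nmol, or about one addition. That offset is common to both groups, so it turns 12 versus 8 into roughly 11 versus 7 without explaining the gap. Finally, similar protein and citrate synthase argue against galactose simply providing 50% more mitochondrial material.

We can conclude that a week in galactose raises calcium retention capacity per unit of mitochondrial content by roughly half, about 4 nmol per 600,000 cells, under these assay conditions. The mitochondria tolerate more calcium before the release that signals permeability transition. We cannot yet say whether that comes from altered pore regulation, better respiratory support or greater matrix buffering.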